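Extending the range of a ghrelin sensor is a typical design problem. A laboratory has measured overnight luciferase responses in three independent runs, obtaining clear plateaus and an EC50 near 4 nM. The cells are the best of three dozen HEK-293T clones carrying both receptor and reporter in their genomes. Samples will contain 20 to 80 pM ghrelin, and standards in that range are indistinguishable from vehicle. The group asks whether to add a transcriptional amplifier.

Most workers would try an amplifier next, and here that is sound. The occasion for holding back is an EC50 obtained by transient co-transfection, which can understate sensitivity by two orders of magnitude or more, probably through uneven plasmid copy numbers. In that case one integrates the receptor and measures again. These cells already carry both components genomically and have been through clone screening, so their shortfall should be taken at face value.

With a Hill slope of one, the fraction of the response range is c/(c + EC50). The intended samples therefore reach only about 0.5 to 2% of it.

Build the amplifier, for example by having the responsive promoter drive a transactivator that in turn drives luciferase. Compare the amplified and parental lines over a full dilution series in triplicate, with the same medium and timing. Because amplification can also raise background, accept the circuit only if 20 to 80 pM gives graded signals above the vehicle mean plus three standard deviations. Then confirm antagonist blockade, performance in the sample matrix and consistency over passages.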